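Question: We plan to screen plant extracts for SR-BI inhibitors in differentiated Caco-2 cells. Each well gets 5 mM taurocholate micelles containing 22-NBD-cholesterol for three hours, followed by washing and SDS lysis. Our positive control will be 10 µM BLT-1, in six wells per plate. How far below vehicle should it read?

Best answer: Your readout follows a dyed molecule in place of the natural one, and added bulk or polarity can alter which partners handle it. In live RNA imaging, a dye on the protein-binding end of a guide RNA can abolish labelling, probably by upsetting folding or recognition.

Here the partner is SR-BI, and the dyed sterol probably slips past it passively. Your control may therefore read about 100% of vehicle, and real inhibitors would be discarded.

NBD-cholesterol can mask this receptor however many wells you run. Switch to 5 µM 21-methylpyrenyl-cholesterol, for which you can expect a drop of over 60%. Findings vary between labs, so test BLT-1 on both probes before screening. Validate NBD before keeping it as a passive counterscreen, too, since high-dose ezetimibe can lower its uptake.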